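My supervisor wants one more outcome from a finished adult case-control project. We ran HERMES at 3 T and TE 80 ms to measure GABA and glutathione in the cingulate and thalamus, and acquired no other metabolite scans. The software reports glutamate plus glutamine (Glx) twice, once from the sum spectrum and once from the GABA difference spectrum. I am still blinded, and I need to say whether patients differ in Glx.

My instinct is to take the sum, since it avoids subtraction. But the difference uses every transient too, and in adults its Glx is usually less variable. For the cingulate I should expect a coefficient of variation around 10–17%, against 20–25% for the sum, with both much worse in the thalamus. Sum Glx can also follow linewidth, so poorer shims in patients could resemble biology.

I will prespecify the difference estimate, use the sum as a sensitivity analysis and never pool them. Because laboratories disagree about this pattern, I will first work out SD/mean and the linewidth correlation for both, within each region and scanner. I will also look at frequency drift, which affects Glx co-editing. After unblinding, I will compare spectral quality between groups and adjust for linewidth and scanner.

The result must still be labelled exploratory. Tighter values need not be truer, and neither estimate reliably ranks individuals like short-TE PRESS, however I rescale it. Our next protocol should include PRESS in the same voxels.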